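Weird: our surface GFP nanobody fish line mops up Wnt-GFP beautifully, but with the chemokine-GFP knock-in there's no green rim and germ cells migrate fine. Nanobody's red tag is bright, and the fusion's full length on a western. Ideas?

My best bet is that too little chemokine meets the trap at the right time and place. Endogenous chemokine is scarce and cleared quickly, so a rim can be invisible even when binding works. Check that the red tag is on beside the source during germ cell migration, from gastrulation through the first day. If it isn't, inject trap mRNA at the one-cell stage, starting around 50 to 100 pg.

Also check that you're scoring homozygous knock-ins, since one untagged allele could guide germ cells normally. Staining for GFP without permeabilisation may reveal a faint rim.

Next, the nanobody may not capture this fusion, which can happen even with an intact, compatible tag. Confirm the exact fluorophore, because the usual nanobody binds EGFP and Venus but not mNeonGreen. The tag could also be masked, or clipped after secretion, which a western dominated by intracellular protein would miss. Those call for a new linker or tag position.

The quickest way to separate these is to transplant cells overexpressing the same fusion into trap embryos, with Wnt-GFP as your positive control. A rim points to amount, timing or location, while no rim points to binding, cleavage or secretion.

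If capture still fails, try the chemokine's own receptor as a sink in nearby tissue, since that shouldn't depend on the tag. For Cxcl12a, I'd try the scavenger Ackr3b (Cxcr7b). Depletion may be partial, so confirm green uptake in the sink and reduced ligand at germ cells before interpreting normal migration.

If you get a rim but homozygotes still migrate normally, tethered chemokine may still be signalling. Express the trap away from the normal route and see whether germ cells are diverted.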